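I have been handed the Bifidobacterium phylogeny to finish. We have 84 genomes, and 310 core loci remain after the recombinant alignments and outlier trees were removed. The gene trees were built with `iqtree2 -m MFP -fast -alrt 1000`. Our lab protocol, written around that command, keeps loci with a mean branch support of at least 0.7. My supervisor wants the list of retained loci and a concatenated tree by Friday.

Before I use that 0.7, I should check what produced the numbers it will be applied to. A cutoff chosen for IQ-TREE's SH-aLRT goes wrong when it is carried over to FastTree, whose SH-like supports run so much higher that almost every locus can pass. These trees came from the very IQ-TREE command that the protocol assumes, so I have nothing to recalibrate and can follow it as written.

For each locus, I will add up the internal branch supports, zeros included, divide by the number of those branches, and divide again by 100. Loci scoring at least 0.7 go on the list. As usual, I will look at the histogram and note the fraction kept.

Then I will concatenate those loci and run IQ-TREE with model selection and several independent searches. I will compare the result with a tree from all 310 loci, since filtering does not guarantee a more accurate tree. Friday's summary will give the program, models, cutoff and retained fraction.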